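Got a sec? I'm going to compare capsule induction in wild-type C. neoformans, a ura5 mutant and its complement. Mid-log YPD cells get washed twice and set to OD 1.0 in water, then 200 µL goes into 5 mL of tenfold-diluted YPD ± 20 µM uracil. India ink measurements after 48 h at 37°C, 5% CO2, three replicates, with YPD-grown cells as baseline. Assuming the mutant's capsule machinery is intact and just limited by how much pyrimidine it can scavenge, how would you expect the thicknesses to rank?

India ink shows the space from which particles are excluded, so it reports capsule extent without telling you why it changed. Measure from the cell wall outwards and record body diameter, since starved cells may change size. If induction failed altogether, everything would retain the thin rim of your YPD baseline, so the wild type will reveal that.

Diluted YPD still contains pyrimidines from yeast extract, which could hide the defect. To erase it, though, they would have to meet demand for 48 hours. With only a tenth of the usual supply and washed cells starting near OD 0.04, the mutant will probably draw them down as it grows, limiting the UDP-sugars needed for capsule. Carryover and scavenging should allow some capsule, so I wouldn't expect bare cells.

The supplement is also modest, as 20 µM is roughly a tenth of the usual uracil dose for auxotrophs. Growth could consume much of it, making rescue incomplete. That would alter the size of the improvement more readily than its direction.

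I would expect wild type and complement to be thickest and about equal, with or without uracil. The supplemented mutant should approach or fall somewhat below them, and the unsupplemented mutant should be thinnest, at or somewhat above its YPD baseline. Rescue by uracil and complementation would fit intact machinery short of precursors. If rescue is weak, try about 200 µM uracil before inferring a separate capsule defect.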